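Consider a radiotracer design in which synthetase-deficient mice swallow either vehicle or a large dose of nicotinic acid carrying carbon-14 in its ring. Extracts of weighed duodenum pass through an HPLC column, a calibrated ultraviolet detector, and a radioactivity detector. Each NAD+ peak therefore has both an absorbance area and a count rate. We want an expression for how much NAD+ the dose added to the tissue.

The natural first calculation is L = radioactivity ÷ the dose's specific activity. However, L counts only NAD+ containing administered rings. BST1 can exchange nicotinic acid riboside's radioactive base for endogenous nicotinamide, producing nicotinamide riboside and then nonradioactive NAD+ without the synthetase.

Absorbance gives the total, T = L + U, where U is unlabeled NAD+. Subtracting vehicle means, per gram, gives:

ΔT = L + ΔU

Thus L misses ΔU, potentially the whole response. Report ΔT with its confidence interval. A positive ΔT ≈ ΔU suggests exchange if radioactive nicotinic acid riboside and unlabeled nicotinamide riboside also rise.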